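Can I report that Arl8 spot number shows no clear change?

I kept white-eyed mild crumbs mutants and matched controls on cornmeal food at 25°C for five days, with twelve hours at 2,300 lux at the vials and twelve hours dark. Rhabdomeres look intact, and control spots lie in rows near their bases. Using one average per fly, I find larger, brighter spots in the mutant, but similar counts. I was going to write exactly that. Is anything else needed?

Yes, you can report it that way, and you have no reason to change the exposure.

A negative result in this assay deserves suspicion when flies have lived at a few hundred lux. The phenotype depends on light, so dim housing may conceal it. Continuous bright light can also conceal it, by producing clusters in controls. Your flies had 2,300 lux with dark nights, within the 2,100–2,500 lux range suited to this allele. The orderly control rows support that exposure, and the intact rhabdomeres show that you sampled before structural damage.

The ordinary reading therefore stands. Size and intensity are the measures expected to separate these genotypes, whereas spot number is not. Divide each measure by the control mean from the same experiment, plot the values per fly, and give each difference with its confidence interval. Describe the counts as showing no detectable difference, and put the lighting and diet in your methods.

Keep the conclusion about morphology, since larger compartments alone do not establish impaired degradation.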